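Anyone modelling a gene circuit would naturally assume that enough repressor brings a promoter down to background. Yet T7 promoters in E. coli keep working at saturating repressor, possibly because polymerase slips in after DNA replication. The stronger the promoter, the greater the leak, so the model exaggerates repression.

The general point is that suppressing a process leaves its machinery in place, and a small share of a large output can still be considerable.

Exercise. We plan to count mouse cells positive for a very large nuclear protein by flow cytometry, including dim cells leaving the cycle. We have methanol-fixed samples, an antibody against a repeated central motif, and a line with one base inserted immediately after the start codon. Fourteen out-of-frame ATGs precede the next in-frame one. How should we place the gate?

Solution. The edited line resembles the repressed promoter, since it is hindered but still holds the instructions for its product. The repeated motif magnifies any output by offering many antibody sites per molecule. A gate drawn above this line could therefore sit too high and score dim positive cells as negative. Unlike a repressor, however, an edit cannot be titrated to reveal its floor, so we need a separate reference.

A frameshift at the start codon can leave up to roughly 10% of normal protein, probably through initiation further downstream, although that ceiling rests on one protein. Neither the fourteen ATGs nor a peptide-free discovery mass spectrometry run would establish absence. Delete the gene independently, check the locus, and confirm loss of the transcript by qRT-PCR. Stain all three lines together and gate on the deletion, regarding the frameshift's dim signal as possible protein unless the two match across replicates.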